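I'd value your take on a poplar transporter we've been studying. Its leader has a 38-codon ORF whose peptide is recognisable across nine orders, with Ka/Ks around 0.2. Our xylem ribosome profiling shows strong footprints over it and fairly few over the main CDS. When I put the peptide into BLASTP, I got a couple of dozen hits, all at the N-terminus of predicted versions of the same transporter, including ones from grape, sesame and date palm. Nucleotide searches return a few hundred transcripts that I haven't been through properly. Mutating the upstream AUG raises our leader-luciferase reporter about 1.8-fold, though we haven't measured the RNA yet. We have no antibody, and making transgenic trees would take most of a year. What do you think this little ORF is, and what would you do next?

My best bet is a conserved peptide uORF that represses translation of the transporter, perhaps by stalling ribosomes in response to its substrate. The Ka/Ks supports selection on the peptide, but neither the footprints nor the reporter yet shows that its sequence causes repression.

The BLASTP hits raise the alternative that it is really the transporter's N-terminus, at least in some isoforms. However, protein databases largely omit free-standing uORFs, so that search selectively finds fusions, including faulty gene models. Real regulatory uORFs can also be fused in a minority of splice variants, even across distant lineages.

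I'd therefore start with your nucleotide hits. Take the RefSeq transcripts matching both ORFs, keeping splice variants, and count the fraction with the small ORF inside the large one. Below about 0.3 fits a plant uORF, while mostly fused suggests an N-terminus. That cutoff is rough, so score the known SAM decarboxylase uORF alongside, and treat a borderline result as unresolved and still worth testing. Separate ORFs across most orders, with variable spacing and frame, would strengthen the case, especially in assembled RNA rather than predictions. Then check grape, sesame, date palm and poplar against RNA-seq reads, and run RT-PCR across the leader in xylem. If a well-supported splice removes the stop, compare the localisation of both isoforms as C-terminal GFP fusions.

Next, use poplar protoplasts or Nicotiana benthamiana leaves to compare wild type, the AUG mutant, a synonymously recoded ORF and a compensated frameshift that changes the peptide but keeps its start, length and stop. Include an internal luciferase control and do at least three independent experiments, reading protoplasts at 16 to 24 hours or leaves at two to three days. Measure reporter RNA by RT-qPCR with DNase treatment and no-RT controls, since escape from nonsense-mediated decay could explain the whole 1.8-fold.

If the frameshift relieves repression and recoding doesn't, the peptide matters. If neither does, try a dose series of the likely substrate before concluding otherwise, because you may be missing the trigger. Wheat germ extract is a useful fallback if uptake is a problem.

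Meanwhile, inspect your existing footprints. A peak near the stop, with another about 30 nucleotides upstream, suggests stalled and queued ribosomes. The antibody and trees can wait.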